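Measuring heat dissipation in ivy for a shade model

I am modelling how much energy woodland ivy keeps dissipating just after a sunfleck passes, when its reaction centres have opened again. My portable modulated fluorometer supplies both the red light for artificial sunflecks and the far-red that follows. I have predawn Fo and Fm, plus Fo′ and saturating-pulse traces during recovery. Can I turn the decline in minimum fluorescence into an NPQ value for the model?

Yes, once you know whether your instrument shrinks that decline. An internal far-red source can push the measuring beam up slightly, and even a couple of percent on Fo′ can conceal a sizeable share of the dissipation.

Ivy cannot reveal this, because far-red also opens its centres. Use inert fluorescent plastic at your field settings to obtain g, the far-red-on signal divided by the far-red-off signal. Look for additive offsets with something non-fluorescent. Unless g is 1, divide everything recorded under far-red by it.

Now deduct photosystem I background throughout, testing a range around 30% of Fo if it is unknown. The value you want is (Fo/Fo′ − 1) × Fm/Fo.

Verify it from your recovery traces, where F′ just before a pulse and Fm′ during it share practically the same quenching state. With centres reopened, regress Fm/F′ − 1 on Fm/Fm′ − 1 for individual leaves. The slope estimates open NPQ as a fraction of closed NPQ. Roughly two-thirds is plausible for Arabidopsis, but that may not transfer to ivy, so use your own slopes.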